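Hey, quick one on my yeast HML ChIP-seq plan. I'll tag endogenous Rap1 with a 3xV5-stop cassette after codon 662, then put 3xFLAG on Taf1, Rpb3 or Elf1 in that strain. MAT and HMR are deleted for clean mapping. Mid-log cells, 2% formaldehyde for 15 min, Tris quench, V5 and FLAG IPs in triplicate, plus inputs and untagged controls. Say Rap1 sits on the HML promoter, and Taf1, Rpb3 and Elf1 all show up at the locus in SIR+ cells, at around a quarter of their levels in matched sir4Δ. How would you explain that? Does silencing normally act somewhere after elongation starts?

I'd explain it as partial loss of silencing caused by your Rap1 allele, and I wouldn't conclude that silencing normally acts after elongation starts.

Small tags are often harmless, but the position of this one matters. Rap1 is 827 residues long, so a stop cassette after codon 662 removes the C-terminal domain that recruits Sir3 and Sir4. The central DNA-binding domain survives, so the cells can grow and you'll still get a convincing V5 peak at the promoter. ORC and Sir1 can still recruit some Sir proteins at the silencers, leaving HML weakened but partly repressed.

That predicts your result quite naturally. If HML is open in some cells, or for some of the time, ordinary transcription will bring in Taf1, Rpb3 and Elf1 at a fraction of their sir4Δ levels. All three falling to a similar quarter also fits fewer initiation events. With a block during elongation, I'd expect promoter Taf1 to stay relatively high while polymerase dropped away along the gene. Every FLAG strain inherits the truncation, so replicates and the matched sir4Δ won't remove the problem.

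Rebuild with full-length Rap1, using an N-terminal tag under its own promoter, or use an anti-Rap1 antibody. Check HMLα transcripts by RT-qPCR against the untagged parent and sir4Δ, then repeat the FLAG IPs. With silencing intact, I'd expect those three signals to fall close to background.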